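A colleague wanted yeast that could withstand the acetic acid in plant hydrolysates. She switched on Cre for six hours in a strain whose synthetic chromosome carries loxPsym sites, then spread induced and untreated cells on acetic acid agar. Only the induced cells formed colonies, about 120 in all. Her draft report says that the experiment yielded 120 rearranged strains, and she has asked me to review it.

The claim is premature, because most of these colonies may be unrearranged. Induction favors cells that dodge recombination, and untreated cells cannot reveal that background. She should write "candidates," run PCR across loxPsym sites in randomly chosen isolates, and sequence some negatives. The rearranged share is the PCR-positive share plus the remaining share multiplied by the proportion of sequenced negatives found to be rearranged. For the repeat, she should install a cassette that Cre flips to Leu+ and select on acid and leucine-free medium together. Flipping records only Cre activity, so genotyping remains necessary.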